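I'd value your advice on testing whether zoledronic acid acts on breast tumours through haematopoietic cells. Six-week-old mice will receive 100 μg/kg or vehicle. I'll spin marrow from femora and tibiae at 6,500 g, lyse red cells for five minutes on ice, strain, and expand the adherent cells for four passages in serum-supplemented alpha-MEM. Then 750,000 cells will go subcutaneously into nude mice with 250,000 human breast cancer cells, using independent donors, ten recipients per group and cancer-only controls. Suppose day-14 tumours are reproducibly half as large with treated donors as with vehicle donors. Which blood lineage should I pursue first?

I wouldn't choose a blood lineage from that result, because the cells you implant will probably be mostly mesenchymal stromal cells. Keeping the adherent fraction and passaging it in alpha-MEM with serum is the standard way to grow them. Lymphocytes, granulocytes and most haematopoietic progenitors are discarded with the medium changes or die without their growth factors, so by passage four you will have removed most of what you meant to test.

Could any blood cells remain? Macrophages do adhere, and they can persist for several passages in mouse marrow cultures, so I wouldn't assume the preparation is pure. But their share is unknown, and it might differ between arms, since zoledronic acid can affect that lineage. Their survival in the flask wouldn't show that they caused the effect.

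The halving would still mean something. With independent donors, it would show that treatment leaves a difference in the cultured adherent population that survives weeks of expansion, perhaps by changing the stromal cells or by changing which cells grow out. I'd look at your cancer-only controls here. Stromal cells often help tumours grow, so if vehicle cells enlarge the tumours and treated cells merely bring them back towards baseline, you have lost support for growth. Tumours smaller than the cancer-only ones would indicate suppression.

To ask your original question, I'd implant freshly isolated, washed marrow with the cancer cells at the same ratio. If the effect transfers, sort the marrow into CD45-positive cells and a CD45-negative, Ter119-negative stromal fraction, and test each from both donor groups alongside unsorted marrow. Meanwhile, stain your passage-four cells for CD45, CD11b and F4/80, with Sca-1 and PDGFRα for stroma, to learn what they contain. If the activity follows the fresh CD45-positive fraction, that is the time to deplete individual lineages.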